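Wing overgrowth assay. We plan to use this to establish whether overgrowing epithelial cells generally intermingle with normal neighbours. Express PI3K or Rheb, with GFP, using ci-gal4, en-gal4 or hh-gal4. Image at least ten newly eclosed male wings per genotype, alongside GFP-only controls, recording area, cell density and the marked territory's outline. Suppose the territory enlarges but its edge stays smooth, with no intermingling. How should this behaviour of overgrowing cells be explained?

Imagine that you conclude that overgrowing cells stay apart from their neighbours, and this later proves wrong, although all three drivers agreed and the GFP controls looked normal. The step to revisit would be where you placed the edge of the overgrowth. The ci driver marks the anterior compartment, while en and hh mark the posterior, so all three confront normal cells at the same anteroposterior boundary.

That boundary already prevents mixing. Engrailed and Hedgehog signalling maintain differences between the cells on either side, and raised actomyosin tension along their shared junctions keeps the interface straight. PI3K and Rheb increase growth without ordinarily changing compartment identity, so the barrier should persist. To hide intermingling, it would only have to restrain these cells as it restrains normal ones throughout wing growth, which is very likely. Your GFP-only wings will have smooth edges too, and agreement among the drivers amounts to testing one special border from both sides. Area and cell density can still demonstrate overgrowth, but they cannot tell you how the cells would mix elsewhere.

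You should therefore explain the smooth edge as the normal compartment boundary holding despite overgrowth. It does not show that overgrowing cells generally segregate or cannot intermingle. To test that, make GFP-marked PI3K or Rheb clones by flip-out Gal4 and compare them with GFP-only clones lying within a compartment, away from both the anteroposterior and dorsoventral boundaries. Score border irregularity, fragmentation and contacts with unmarked cells in larval discs or pupal wings, allowing for clone and cell size. Neutral clones normally remain coherent but have ragged outlines, so rounder, smoother clones would indicate sorting, similarly ragged ones would indicate ordinary interdigitation, and more scattered ones would indicate increased mixing.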